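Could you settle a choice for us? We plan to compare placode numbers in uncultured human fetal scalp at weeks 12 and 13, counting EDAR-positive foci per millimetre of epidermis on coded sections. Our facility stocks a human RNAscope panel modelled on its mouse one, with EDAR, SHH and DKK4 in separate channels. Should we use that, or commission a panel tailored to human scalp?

A panel modelled on another species makes me pause, because matching structures need not express matching genes. Anything scored by a marker that fails to transfer gets undercounted. DKK4 is such a marker: abundant in mouse placodes, it sits at background in uncultured human ones, for unknown reasons.

To distort your result, though, it would have to help decide what gets counted. You score EDAR alone, in its own channel, and EDAR marks human placodes well. The DKK4 channel will very likely be empty, and your numbers will be the same either way. Use the stock panel and count the EDAR foci as planned.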